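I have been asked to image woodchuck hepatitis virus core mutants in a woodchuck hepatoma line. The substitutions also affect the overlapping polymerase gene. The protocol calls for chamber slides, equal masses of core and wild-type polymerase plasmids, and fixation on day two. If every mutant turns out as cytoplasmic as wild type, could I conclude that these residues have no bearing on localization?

That would be a finding of no difference, made with one component supplied without regard to its natural level. An excess can itself shrink differences. Bacterial sensors overloaded with the activator BjaR fire without their inducer, so treated and untreated cultures look more alike.

Here the candidate is polymerase. With human hepatitis B, too much tends to keep core cytoplasmic, perhaps by drawing it into packaging complexes. For the woodchuck proteins this is only a suspicion, but if it holds, I could dismiss residues that matter.

I will borrow the human starting guide of less than one part polymerase plasmid to five parts core. Holding core constant, I will compare no polymerase with 1:28, 1:14 and 1:7, topping up with empty vector. If retention is occurring, nuclear staining should fall as polymerase rises. Wild type may be nuclear early or when scarce, so it needs its own baseline with matched dose, timing and antibody, plus a blot for comparable expression. I will call a mutant cytoplasmic only if it stays so without helper.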